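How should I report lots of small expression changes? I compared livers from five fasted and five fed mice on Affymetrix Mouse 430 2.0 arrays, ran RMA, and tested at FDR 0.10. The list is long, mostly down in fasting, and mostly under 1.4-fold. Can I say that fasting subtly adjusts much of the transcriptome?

Check for intensity-dependent skew first. RMA can leave it behind, especially when regulation runs mainly one way. It makes unchanged, low-variance genes significant and could explain most of your list.

Plot the difference between log2 group means (M) against their average (A), with a lowess curve. If the cloud bends away from zero, particularly with your hits following it, apply global rank-invariant set normalization:

1. Remove controls, leaving N probe sets.
2. Rank within arrays and drop the (N − 5000)/4 probe sets whose ranks vary most across all arrays. Do four rounds, re-ranking each time.
3. Calculate every probe set's reference r, its mean after trimming 25% from each end.
4. For each array x, fit lowess (span 0.25) to x − r against (x + r)/2. Use only the 5,000 survivors, since fitting everything could erase real repression.
5. Interpolate and subtract that curve from all the array's values.

Confirm flatter plots and lower replicate variance, then retest and compare lists. Hits that vanish are suspect, though not proven false.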